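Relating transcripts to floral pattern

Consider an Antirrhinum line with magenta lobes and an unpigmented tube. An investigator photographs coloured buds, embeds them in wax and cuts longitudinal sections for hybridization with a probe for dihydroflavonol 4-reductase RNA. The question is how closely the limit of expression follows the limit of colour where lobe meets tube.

The usual approach compares hybridized sections with the bud photographs, assuming that dehydration has extracted the pigment. Curvature and shrinkage make this match uncertain, and the assumption can be wrong: magenta can survive embedding, fading only with dewaxing and subsequent treatments.

Instead, photograph each unstained section under brightfield while it remains in wax. Confirm that the pattern is recorded, hybridize, and rephotograph. Superimpose the images using anatomical landmarks, then count cells between the independently marked limits. Retention is known only qualitatively, so test your protocol and check fine positions against fresh tissue.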